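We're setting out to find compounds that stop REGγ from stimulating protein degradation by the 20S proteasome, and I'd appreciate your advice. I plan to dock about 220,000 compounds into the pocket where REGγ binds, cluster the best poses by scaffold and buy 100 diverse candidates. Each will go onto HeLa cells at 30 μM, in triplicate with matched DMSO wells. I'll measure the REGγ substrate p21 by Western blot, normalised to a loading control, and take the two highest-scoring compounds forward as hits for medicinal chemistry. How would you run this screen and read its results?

A HeLa cell exposed to an untested compound at 30 µM may experience oxidative stress, DNA damage or general proteasome inhibition. Within hours, each can raise p21 through increased transcription or reduced degradation. Proteasome inhibition also rescues the p53 that HPV E6 normally destroys, inducing still more p21. Neither DMSO wells nor a loading control distinguishes these responses from REGγ blockade.

These alternatives are probably large enough to determine the ranking. REGγ provides only one route of p21 turnover, so selective inhibition might give a rough twofold rise, whereas stress or proteasome inhibition can give several-fold more. Among 100 docking candidates, several stress-inducing compounds are plausible, while true interface inhibitors may number few or none.

The two highest scorers are therefore more likely to be nonselective than genuine REGγ blockers. First screen all 100 against purified 20S with and without REGγ, retaining compounds that suppress stimulation while sparing basal activity and, ideally, PA28αβ stimulation. Then test dose responses over about 4 to 6 hours in wild-type and REGγ-knockout cells, checking viability, p21 mRNA and polyubiquitin accumulation. Advance only compounds that prolong p21 half-life in a REGγ-dependent manner, even if their bands are modest.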